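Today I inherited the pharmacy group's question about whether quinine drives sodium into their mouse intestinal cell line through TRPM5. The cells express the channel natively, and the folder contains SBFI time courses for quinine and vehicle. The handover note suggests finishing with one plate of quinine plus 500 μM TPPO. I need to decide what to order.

I couldn't exclude TRPM5 if that plate showed no drop. In HGT-1 cells, this TPPO dose mimics 3 mM caffeine and roughly doubles its signal, although silencing TRPM5 removes most of caffeine's effect. That is only one line at one dose, so I'll check ours with TPPO alone. Nicotine can depress the baseline, and probing TRPM4 with 9-phenanthrol would contaminate SBFI's fluorescence.

I'll therefore order TRPM5 siRNA, non-targeting siRNA and qPCR primers, and include mock wells. If verified knockdown reproducibly shrinks the response, ratio(quinine)/ratio(vehicle) − 1, I'll report support for involvement.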